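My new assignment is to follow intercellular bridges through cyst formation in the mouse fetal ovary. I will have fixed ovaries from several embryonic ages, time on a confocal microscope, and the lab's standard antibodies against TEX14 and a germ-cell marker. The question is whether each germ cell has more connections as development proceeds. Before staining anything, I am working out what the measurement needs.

I need a label that finds bridges equally well at every age, and TEX14 does not. It collects slowly on bridges after they form, so I should expect to miss about half at E12.5 but only a tenth at E14.5. Constant connectivity would look like growth. I will therefore order a RacGAP antibody, and I must not insist on double labeling, which would bring back the same loss.

I will co-stain all three markers and take z-steps no larger than 0.5 µm. Keeping TEX14 out of view, I will tally RacGAP rings or bars that link two germ cells, verifying each in three dimensions because midbodies and remnants also stain. Afterward I will grade their TEX14, treating patches as positive.

For every ovary, twice the bridge count divided by germ cells in that volume gives connections per cell. The TEX14-positive share of bridges gives maturity. The evidence for the expected shares is slim, so I will measure mine at each age and check that almost every TEX14 bridge also has RacGAP.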